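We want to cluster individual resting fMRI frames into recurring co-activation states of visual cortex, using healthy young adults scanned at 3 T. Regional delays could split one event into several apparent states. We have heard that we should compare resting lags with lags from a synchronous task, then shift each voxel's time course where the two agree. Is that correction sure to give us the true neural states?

No. The correction is untested, although it is the first thing to try where the maps match. The reason follows from how the signal forms.

Let voxel i have neural delay nᵢ and vascular response delay vᵢ. A neurally driven fluctuation s then appears approximately as

yᵢ(t) = s(t − nᵢ − vᵢ).

A blood-borne fluctuation instead appears with an arrival delay aᵢ. Resting lags can mix all three, and global signal regression does not dependably remove them, since it subtracts a scaled time course without realigning anything.

Synchronous stimulation makes nᵢ nearly equal everywhere, so centered task lags approximate centered vᵢ. In healthy adults' visual cortex, these lags resemble the resting pattern. Response timing can therefore produce much of it. Results differ between labs, so make the comparison in your participants:

1. Smooth by 8 mm. Detrend the resting data, filter to 0.01–0.1 Hz and upsample to 0.18 s.
2. Cross-correlate each voxel with the gray matter mean over ±5.8 s. Keep peaks with r > 0.3 and call their lags Lᵢ, with positive meaning late.
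3. Present a wide-field checkerboard reversing at 6 Hz for ten cycles of 6 s on and 24 s off.
4. Map task lags Tᵢ against the activated region's mean, defining that region at familywise p < 0.001 with clusters over 10 voxels.
5. Center L and T within the region, correlate them and compare their sizes.
6. Where both pattern and size agree, form yᵢ(t + Lᵢ).

To the extent that Lᵢ reflects vᵢ, the shift cancels the vascular offset. To the extent that it reflects aᵢ, the shift inserts delays that the neural signals never had. Which dominates at rest is unsettled, since both may follow the same anatomy.

Expect a map correlation of roughly 0.6. With that and similar lag sizes, shift only the matching region, cluster both the shifted and original data, and base your conclusions on the states that appear in both.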